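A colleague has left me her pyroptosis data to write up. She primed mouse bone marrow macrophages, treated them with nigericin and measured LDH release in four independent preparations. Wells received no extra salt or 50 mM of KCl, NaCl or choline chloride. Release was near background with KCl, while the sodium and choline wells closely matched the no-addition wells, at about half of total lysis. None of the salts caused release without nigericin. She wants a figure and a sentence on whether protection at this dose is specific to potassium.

The sodium and choline wells died just as much as the wells with nothing added. That is the first thing I check in a high-potassium experiment, because control salts sometimes protect. With amoebic killing, for example, 50 mM of either can block most lysis, crowding all the treatments near the floor. In that case I would have to titrate each salt and compare half-inhibitory concentrations to see any selectivity.

Here nothing is being concealed. Both controls supply the same added chloride and about the same osmotic load as KCl, and neither changes the outcome. Lysis is also well short of the assay's ceiling, so there was room to see an effect. The ordinary matched-dose comparison answers her question.

I'll subtract the corresponding backgrounds, plot all four preparations and compare KCl with each control, treating preparation as a block and giving confidence intervals. My sentence will say that 50 mM added KCl suppressed nigericin-induced lysis whereas equimolar NaCl and choline chloride did not, consistent with a requirement for potassium efflux. I don't need to ask her for more plates.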